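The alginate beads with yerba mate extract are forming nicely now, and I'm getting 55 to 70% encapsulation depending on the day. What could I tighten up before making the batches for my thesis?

Standardise the time in the calcium bath first. Mate polyphenols are small and water soluble, so they leak out while the beads harden. Drip for only two or three minutes per lot, cure for a fixed 10 to 15 minutes, and keep the bath volume and rinse identical. Adding extract to the bath at the bead concentration cuts losses further, though you must then measure loading directly by dissolving beads in sodium citrate.

Use one alginate lot and one extract batch, frozen in aliquots, and fix the needle, flow rate and drop height. Run fresh standards and blank beads with each assay, since some scatter may be analytical.

Then make three batches on separate days. If they agree within about five percentage points, lock the method.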